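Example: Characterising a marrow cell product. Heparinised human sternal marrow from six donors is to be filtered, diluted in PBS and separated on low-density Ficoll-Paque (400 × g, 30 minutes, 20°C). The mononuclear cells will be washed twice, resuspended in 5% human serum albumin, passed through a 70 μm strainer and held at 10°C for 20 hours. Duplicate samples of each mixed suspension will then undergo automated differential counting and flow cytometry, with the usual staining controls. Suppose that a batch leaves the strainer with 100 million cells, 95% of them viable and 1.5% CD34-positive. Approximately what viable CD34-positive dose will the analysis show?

Ficoll separation removes most red cells and mature granulocytes, leaving lymphocytes, monocytes and progenitors, including the CD34-positive cells. The counter gives the total cell number, and flow cytometry gives the fraction that is both alive and CD34-positive. Their product is the dose.

Because the measurement follows a 20-hour hold, we should ask whether enough progenitors could die or be lost to make the starting figures misleading. That would be plausible after several days, or in a warm, crowded suspension that was exhausting its nutrients and turning acidic. Here, cooling to 10°C slows metabolism severalfold, albumin limits sticking to surfaces, and most of the short-lived granulocytes that promote clumping have already been removed. CD34-positive cells tolerate cool overnight storage well, and mixing before sampling reverses any settling. A rough allowance for loss is a few percent to a tenth, comparable to the uncertainty in counting such a small population. Death of residual granulocytes could slightly raise the CD34-positive percentage among live cells, but would not alter their absolute number.

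The starting figures therefore remain a good guide. Taking the CD34-positive cells to be about as viable as the rest, 100 million × 0.95 gives 95 million viable cells, and 95 million × 0.015 gives 1.425 million.

The analysis should show **approximately 1.4 million viable CD34-positive cells** in the batch, or marginally fewer.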